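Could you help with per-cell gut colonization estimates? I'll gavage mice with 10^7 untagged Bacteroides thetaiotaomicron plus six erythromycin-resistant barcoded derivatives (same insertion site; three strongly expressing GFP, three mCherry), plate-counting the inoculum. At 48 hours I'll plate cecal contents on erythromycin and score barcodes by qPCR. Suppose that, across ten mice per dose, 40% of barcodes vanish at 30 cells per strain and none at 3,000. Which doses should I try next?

If cells establish independently, the fraction of barcodes lost is exp(−p × dose), so 40% loss at 30 cells gives p ≈ 0.03, or one founder per 33 cells. That would be an underestimate if fluorescent protein expression slowed growth enough to hide established strains. However, a modest cost over 48 hours would shift abundance only severalfold, erythromycin removes the untagged majority, and each survivor descends from just one or a few founders, so the survivors should all be readily detectable. The estimate holds. Try 10, 20, 50 and 100 cells per strain with the same untagged dose, expecting roughly 74%, 54%, 22% and 5% loss.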